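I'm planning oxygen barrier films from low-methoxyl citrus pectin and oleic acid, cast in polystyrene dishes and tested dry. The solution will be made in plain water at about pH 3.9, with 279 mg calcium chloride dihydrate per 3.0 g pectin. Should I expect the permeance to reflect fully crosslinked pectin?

You are counting the crosslinker added, while leaving the state of its binding sites uncontrolled. When those sites are weak acids, anything that lowers the pH switches some off, including the crosslinker's own salt.

Calcium chloride can bring your solution to around 3.5, pectin's pKa, where half the carboxyl groups are protonated. Your permeance could then be higher than this much calcium can achieve.

The anion matters even at a fixed calcium dose. Acetate or propionate lifts the pH to roughly 4.4–4.8 and can improve the oxygen barrier, probably through extra calcium bridges. Not every lab finds this, so make two batches, one as planned and one with 354 mg anhydrous calcium propionate instead. Measure the pH of each after cooling, expecting 4.4–5.0 with propionate. Then test several films from each, multiplying permeance by thickness before deciding which salt to keep.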